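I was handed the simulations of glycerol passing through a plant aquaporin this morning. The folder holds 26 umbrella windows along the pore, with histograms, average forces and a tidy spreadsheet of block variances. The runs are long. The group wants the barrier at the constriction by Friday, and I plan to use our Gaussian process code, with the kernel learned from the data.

What does my noise term have to cover? The spreadsheet describes sampling error, and long runs make that small, but they leave kernel mismatch untouched. If I fix the noise there, the length scale could shrink to chase the leftovers and give me a false barrier. I'll therefore infer one shared variance for histogram free energies and another for forces, sampling them alongside amplitude and length scale. My priors must permit values well above the spreadsheet's. Afterward I'll check that the length scale hasn't dropped far below the window spacing.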